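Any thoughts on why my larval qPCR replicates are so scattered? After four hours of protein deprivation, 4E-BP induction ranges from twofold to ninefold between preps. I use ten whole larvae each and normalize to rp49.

My best bet is larval staging, since 4E-BP rises as third instars stop feeding. I'd check these in order:

1. Ages may differ. Use two-hour egg collections, equal densities and early third instars, splitting each batch into fed and deprived groups.
2. Fed baselines may drift with crowding or depleted food. Provide fresh yeast, handle both groups identically and freeze immediately.
3. RNA quality or rp49 may vary. Use equal amounts of DNase-treated RNA and add a second reference, such as alpha-tubulin.

Your existing Ct values should help separate these. Scatter mainly in fed 4E-BP suggests staging or feeding, while rp49 shifting over a cycle at equal input suggests the prep. Technical replicates over 0.5 cycles apart suggest pipetting. If scatter persists, pool twenty larvae, run five or six preps and compare delta Ct values.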